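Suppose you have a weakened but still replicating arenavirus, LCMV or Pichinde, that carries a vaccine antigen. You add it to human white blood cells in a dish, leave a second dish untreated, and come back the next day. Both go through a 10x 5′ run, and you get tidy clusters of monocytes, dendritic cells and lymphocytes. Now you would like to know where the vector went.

Some of you will object that arenavirus RNA has no poly(A) tail, so we must start over with special primers. It's sensible reasoning, but oligo-dT catches this RNA regardless. We aren't sure how. What you must do is tell the aligner what to look for. Put NP, GP, L, Z and your transgene into the host reference as genes, realign both dishes, and count the cells in each cluster showing any of them. Expect roughly a third of exposed monocytes, hardly any T cells, and nothing in the untreated dish.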